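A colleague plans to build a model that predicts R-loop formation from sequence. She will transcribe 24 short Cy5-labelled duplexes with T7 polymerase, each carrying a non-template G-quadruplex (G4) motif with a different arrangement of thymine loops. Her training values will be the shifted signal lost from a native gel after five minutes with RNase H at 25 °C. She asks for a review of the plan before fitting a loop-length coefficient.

Take the training values from undigested lanes: R-loop % = 100 × (faster band + slower band) / total lane DNA, with Cy5 excited directly.

On these templates, mild digestion removes the slower R-loop, which contains a DNA:RNA hybrid G4, but spares some of the faster one, which contains a DNA G4. More survives as loops shorten. Her coefficient would therefore mix ease of digestion with R-loop formation, and the model would underrate short-loop sequences.

She should assign the bands by replacing GTP with 1 mM analogue plus 4 mM GMP. ITP prevents both, whereas 7-deaza-GTP suppresses just the slower. Anything that persists with ITP, or runs alongside untranscribed DNA folded into a G4, stays out of the numerator.

Resistance varies between laboratories, and a stronger digest can overcome it. She should check her enzyme under the planned conditions and for 15 to 30 minutes at 37 °C, beside untreated samples and that G4 marker. Subtraction is acceptable if her chosen digest clears both bands across the panel. Otherwise, she should fit the undigested values.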